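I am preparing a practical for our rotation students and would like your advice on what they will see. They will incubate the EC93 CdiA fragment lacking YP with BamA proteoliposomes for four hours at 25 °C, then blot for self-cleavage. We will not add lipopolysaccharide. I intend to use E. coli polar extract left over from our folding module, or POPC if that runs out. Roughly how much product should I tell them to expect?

They may see none. Cleavage can be undetectable in polar extract despite its suitability for your folding module, and unsaturated phosphatidylcholine, your fallback, gives no detectable cleavage. Order DMPC (14:0 phosphatidylcholine) for this practical. Why it works where the others fail is still unexplained.

Prepare BamA proteoliposomes and empty liposomes from the same DMPC stock. Have each pair of students dilute the fragment from urea to 1 µM, once with about 2.5 µM reconstituted BamA and once with an equal amount of empty vesicles. Give them a 25 °C water bath for the four hours, since a teaching room can drift across DMPC's melting point near 24 °C.

Tell them to expect over 70% cleavage with BamA and about 10% without it, so that the faint control band does not surprise them. If there are spare lanes, W1519A should resemble the empty control, and a cleavage-site mutant should show only intact fragment.

Write the practical around the two DMPC samples, and save the extract for folding.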